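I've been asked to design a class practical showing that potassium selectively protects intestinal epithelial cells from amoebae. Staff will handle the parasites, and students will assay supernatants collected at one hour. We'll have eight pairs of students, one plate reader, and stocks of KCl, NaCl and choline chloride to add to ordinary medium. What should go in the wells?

The demonstration depends on a contrast with additions that I'm assuming do nothing. If a negative control has some of the treatment's effect, the contrast fades, and near the limit of the assay it can disappear. I know this from RNA interference, where a non-targeting RNA can lower reporter expression and make equally suppressive RNAs look innocent.

Are my two control salts really idle, then? In these cells they aren't. At 50 mM each can stop most killing, possibly osmotically or through potassium channels. If I chose a generous dose to make the practical dependable, students would see sodium working almost as well as potassium and write that any salt will do.

They need to compare how much of each salt it takes. I'll add potassium sulfate as a fourth salt, at half the molarity, and assign two pairs to each. Every series will run in twofold steps from about 1.5 to 50 mM added cation, going in just before the amoebae. Each needs parasite-free wells at matching doses for subtraction, and wells without extra salt to define 100% killing. The class will pool its data and fit half-inhibitory concentrations. In the rehearsal, I'll look for the two potassium curves lying together, with sodium's midpoint about threefold higher and choline's higher still.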